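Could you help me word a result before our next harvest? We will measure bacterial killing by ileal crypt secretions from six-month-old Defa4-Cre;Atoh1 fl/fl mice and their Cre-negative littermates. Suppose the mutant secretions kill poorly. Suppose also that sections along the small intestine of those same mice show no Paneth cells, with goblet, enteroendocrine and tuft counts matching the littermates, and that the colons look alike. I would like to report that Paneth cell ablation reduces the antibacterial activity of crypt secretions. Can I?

Data like these arise when Atoh1 deletion removes Paneth cells and leaves the other secretory lineages in place. The crypts then lack their main source of lysozyme and defensins, and their secretions kill fewer bacteria.

This cross does become harder to interpret when, with age, the loss extends to all secretory cells of the small intestine while sparing the colon. That is the outcome to plan for from roughly five months onward, and it would prevent you from assigning a defect to Paneth cells alone.

In the case you describe, however, goblet, enteroendocrine and tuft cells are present in normal numbers in the small intestines of the very mice being assayed. Those counts settle the matter, and whatever might have happened in later months has no bearing on this endpoint. You have no reason to breed a younger cohort or soften the wording.

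Compare killing between genotypes as usual, with the mouse as the unit of analysis. Show the cell counts beside the assay, and report that Paneth cell ablation reduces antibacterial activity.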